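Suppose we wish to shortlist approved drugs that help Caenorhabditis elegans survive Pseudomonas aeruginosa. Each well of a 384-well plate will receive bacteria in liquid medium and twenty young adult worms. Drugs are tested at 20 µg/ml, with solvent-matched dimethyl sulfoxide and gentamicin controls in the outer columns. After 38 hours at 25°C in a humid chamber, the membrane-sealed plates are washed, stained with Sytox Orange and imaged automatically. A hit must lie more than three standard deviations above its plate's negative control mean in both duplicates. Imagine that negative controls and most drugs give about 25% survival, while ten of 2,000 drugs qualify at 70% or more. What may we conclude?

A worm in one of your wells spends 38 hours swimming among bacteria and their secretions, exposed to the drug throughout. In an outer well it might also experience more evaporation or a slightly different temperature, which matters because your controls sit there. For position to create these hits, though, it would have to lift survival from 25% to 70%. The membrane and humid chamber limit evaporation, and the long incubation evens out temperature. More tellingly, most drug wells across the interior give the same 25% as the outer negative controls, so there is no sign of an edge effect anywhere near that size.

At the end, the worm is washed, which removes most bacteria and free drug, and then waits in stain. If it is dead, its damaged membranes admit Sytox Orange, whereas a living worm excludes the dye even when paralysed. A drug could conceivably dim the signal, but little should remain after washing, and worms in every well undergo the same handling and wait. An occasional optical artefact is possible, but it is an unlikely explanation for the set.

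Chance is also a poor explanation. With twenty worms and 25% survival, the binomial standard deviation is roughly ten percentage points. Reaching 70% means fourteen survivors where five are expected, and doing so in both duplicates would be very rare among 2,000 inactive drugs, even allowing for extra well-to-well variation.

You may conclude that these ten drugs are credible candidates for improving worm survival against P. aeruginosa at 20 µg/ml under these conditions, which is the shortlist you wanted. The screen does not distinguish inhibition of bacterial growth, reduced virulence and protection of the host, and it may miss drugs that need another dose. Take the ten forward to dose-response tests, with bacterial growth measured alongside.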